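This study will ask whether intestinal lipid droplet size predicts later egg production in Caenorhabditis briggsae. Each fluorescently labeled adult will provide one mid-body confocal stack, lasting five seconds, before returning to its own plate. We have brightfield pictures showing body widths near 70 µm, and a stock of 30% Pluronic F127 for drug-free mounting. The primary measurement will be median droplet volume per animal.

Volumes taken straight from gel-only mounts would be distorted, because droplets moving during a stack appear stretched, shortened or duplicated. Adult C. elegans cover about 120 µm in five seconds in this gel, and about 24 µm even with 40 µm spacers. Getting down to 1–2 µm requires flattening to half the body diameter or just below.

We will therefore target a compression of 0.5–0.6, calculated as 1 − (bead diameter / worm diameter). Polystyrene beads of 30 µm give 0.57 for our animals. We will suspend them in the gel at 4°C, seat the coverslip on one layer of beads within two minutes, and image near 25°C.

Experience with this mount is mixed across laboratories, and its use in C. briggsae is an extrapolation. Before segmentation, we will follow a mid-body landmark at five-second intervals in several adults and set the registration range accordingly. Slides showing tens of microns of movement will be remade.

Worms will be released with buffer within ten minutes, a duration C. elegans tolerates well. We will compare their thrashing and egg production with those of unmounted siblings.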